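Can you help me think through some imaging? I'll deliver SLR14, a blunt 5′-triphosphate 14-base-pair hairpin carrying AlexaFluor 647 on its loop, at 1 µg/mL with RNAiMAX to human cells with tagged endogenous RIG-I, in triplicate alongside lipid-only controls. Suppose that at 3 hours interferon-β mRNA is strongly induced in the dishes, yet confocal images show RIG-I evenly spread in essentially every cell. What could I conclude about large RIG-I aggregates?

An even distribution is only informative if the receptor was actually activated, so the first thing to consider is whether a bulky dye on such a small RNA could prevent recognition. RIG-I caps the blunt, triphosphorylated end and grips roughly the first ten base pairs, whereas your dye is on the loop at the opposite end. More decisively, strong interferon-β induction over the lipid-only controls would show that the labelled RNA is working in these very dishes. This short triphosphate duplex is a characteristic RIG-I ligand and is far too short to activate MDA5 effectively, so the dye gives no reason to discount the images.

Interferon-β often comes from only a fraction of the cells in a culture, but diffuse RIG-I in essentially every cell means that the responders are diffuse too. If signalling depended on gathering much of the receptor into large, persistent bodies, you should see bright foci in those cells.

Confocal microscopy resolves roughly 250 nm laterally, and complexes of a few molecules would blend into the cytoplasmic signal. Your observation therefore concerns large structures at the time imaged, and remains compatible with small oligomers or brief earlier assemblies.

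You could conclude that SLR14 drives a strong interferon response without large, visible RIG-I aggregates at 3 hours, so persistent aggregates of that kind are not required for signalling under these conditions.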